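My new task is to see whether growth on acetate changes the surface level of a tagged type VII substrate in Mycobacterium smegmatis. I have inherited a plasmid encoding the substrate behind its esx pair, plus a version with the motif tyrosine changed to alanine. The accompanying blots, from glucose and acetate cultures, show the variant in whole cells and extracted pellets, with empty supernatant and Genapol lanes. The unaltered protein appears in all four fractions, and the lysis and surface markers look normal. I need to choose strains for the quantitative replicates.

The customary negative control is a motif mutant, whose weakness is that it can remain Genapol-extractable even after release stops. That would worry me if only supernatants had been checked, and I would then delete the esx pair. Here, though, the variant is already known to be produced and absent from the detergent extract on both carbon sources.

I will therefore keep it as my control. I will process it beside the unaltered construct in every replicate, blot the same four fractions and markers, and compare extract signals between glucose and acetate.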